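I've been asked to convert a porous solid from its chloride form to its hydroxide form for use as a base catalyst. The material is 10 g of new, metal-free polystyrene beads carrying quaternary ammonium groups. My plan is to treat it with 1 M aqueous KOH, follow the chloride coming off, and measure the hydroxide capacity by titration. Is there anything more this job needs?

Swapping chloride for hydroxide with KOH reminds me of Co2Cl2(bbta), where that treatment can leave significant Co(OH)2 mixed with the product. That rests on a small amount of powder diffraction evidence, and labs differ in what they find. For that framework I would use three day-long soaks in 1 M aqueous ammonia and look for the impurity by diffraction.

The cobalt might be pulled off the linker by concentrated hydroxide, or it might be leftover or defect-derived cobalt that KOH precipitates. Both explanations need metal in the solid. My beads are an organic polymer with no metal, so they have nothing from which a metal hydroxide could form. Their chloride is simply a counterion, and excess strong base is the normal way to displace it.

My steps are the standard ones.

1. I will swell the beads in deionized water and pack them into a small column, keeping the bed covered with liquid.
2. I will pass about 20 bed volumes of 1 M KOH slowly through the column.
3. I will acidify a little effluent with dilute nitric acid and add silver nitrate, continuing with the KOH until this test shows essentially no chloride.
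4. I will rinse with freshly boiled and cooled deionized water until the effluent is close to neutral, so that free KOH does not count toward the capacity.
5. I will displace the hydroxide from a measured volume of beads with excess sodium chloride solution and titrate the eluate with standard HCl. The capacity is the acid concentration multiplied by the titrant volume, divided by the bead volume.
6. I will keep the remaining beads wet in a tightly closed bottle.

I'll make up the 1 M KOH and run the column today.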